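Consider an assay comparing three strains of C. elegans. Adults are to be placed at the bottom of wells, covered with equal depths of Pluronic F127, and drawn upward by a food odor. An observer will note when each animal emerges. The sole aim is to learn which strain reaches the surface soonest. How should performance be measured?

Record each animal's crossing time, leaving the worms free to burrow. Keep gel depth, concentration, temperature and attractant the same across strains, and include animals that have not emerged when reporting the fraction at the surface over time.

Movement in F127 becomes a problem when the aim is detailed imaging. Adults in set 30% gel crawl roughly 100 µm in five seconds, so such work calls for short sessions with the animals flattened in gel using 30 µm spacers. Dividing gel depth by crossing time would mislead there, because net speed can be about ten times lower than crawling speed, even in worms moving mostly forward.

Here, however, net progress is exactly what is wanted. No fine structure has to stay in register, and nobody is inferring crawling speed. Compression would suppress the behavior under study.

Laboratories differ on how freely worms move in this gel, so confirm in a control well that adults burrow through your preparation. Then run the uncompressed assay in replicate wells and rank the strains by arrival time.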